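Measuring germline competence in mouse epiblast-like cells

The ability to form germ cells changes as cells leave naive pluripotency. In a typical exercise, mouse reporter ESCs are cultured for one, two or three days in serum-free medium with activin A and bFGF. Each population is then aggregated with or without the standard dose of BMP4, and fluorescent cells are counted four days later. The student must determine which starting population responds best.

The important detail is that the first medium contains neither BMP4 nor a WNT agonist. Where a preinduction supplies both, additional BMP4 can inhibit germ cell formation in some lines, making its omission a candidate recipe. Here the cells first receive the inducing signal in the aggregate, so the conventional design holds. Retain the standard dose, use the BMP4-free aggregates from each time point as its negative control, and compare the rise in reporter-positive cells above those baselines. The largest reproducible rise identifies the most responsive population.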